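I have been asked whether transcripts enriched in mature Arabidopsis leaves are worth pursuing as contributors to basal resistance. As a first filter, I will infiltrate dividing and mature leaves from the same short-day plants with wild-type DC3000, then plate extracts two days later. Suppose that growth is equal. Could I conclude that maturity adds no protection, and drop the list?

My only view of defense would come through something that interferes with it. When a probe disturbs its target in every sample, a reassuring number can conceal a large change. Fluorescent probes for the lipid PI3P do this: they tie up the lipid and scatter a cell's recycling compartment, yet cargo leaves at the normal rate.

My bacterium could likewise disable the mature leaves' extra protection, shrinking the difference and making me discard useful candidates.

Specifically, wild-type DC3000 can reach equal numbers at both ages when a coronatine-deficient mutant does better in young leaves. Suppression of salicylic acid defenses by coronatine is the probable reason. Not every lab finds this, so I need to see for myself.

I will infiltrate an existing mutant and its parent at OD600 0.0002, check starting counts, and collect eight samples per combination at 48 hours, in three experiments. If only the mutant grows less in mature leaves, they have extra resistance and the list stays.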